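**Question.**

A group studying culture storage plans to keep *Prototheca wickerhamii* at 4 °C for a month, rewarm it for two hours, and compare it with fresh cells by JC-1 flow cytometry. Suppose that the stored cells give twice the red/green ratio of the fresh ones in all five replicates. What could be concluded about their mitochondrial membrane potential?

**Model answer.** Potential is being inferred through a reporter whose scale was established in other cells. A reporter also responds to how cells handle it, so a borrowed scale can be wrong, and equally wrong in every replicate. Here the convention would suggest that stored cells recover with hyperpolarized mitochondria, when they might be injured.

In *P. wickerhamii*, the depolarizing agent CCCP can itself raise the JC-1 ratio. The evidence is limited and the cause unknown, so reversing the scale is no safer. The doubling indicates at most a possible mitochondrial perturbation of unknown direction.

The group should stain fresh, stored and CCCP-treated cells together. Unless CCCP clearly lowers the ratio, they should report the increase and say that the assay is unvalidated. Any claim of direction also needs a second potential-sensitive probe that passes its own uncoupler control.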